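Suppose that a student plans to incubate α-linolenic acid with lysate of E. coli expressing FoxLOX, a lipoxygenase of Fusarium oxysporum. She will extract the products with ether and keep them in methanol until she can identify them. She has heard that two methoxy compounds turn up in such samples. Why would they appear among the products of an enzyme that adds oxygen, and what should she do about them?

After handling in methanol, these extracts contain equal amounts of two 9-methoxy-16-hydroxy trienes. The likely explanation, still unproven, is that a 15,16-epoxytriene survives extraction and methanol opens it at C-9. She should therefore report them as probable solvent artifacts.

Before storing anything, she should divide a fresh extract and run one portion immediately by LC/MS, using no methanol in workup or eluent. She should hold the others in methanol and in dry acetonitrile at one temperature, checking m/z 323 (free acids, negative mode) after minutes and several days. If only methanol yields the pair, she should stop using it for these extracts.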